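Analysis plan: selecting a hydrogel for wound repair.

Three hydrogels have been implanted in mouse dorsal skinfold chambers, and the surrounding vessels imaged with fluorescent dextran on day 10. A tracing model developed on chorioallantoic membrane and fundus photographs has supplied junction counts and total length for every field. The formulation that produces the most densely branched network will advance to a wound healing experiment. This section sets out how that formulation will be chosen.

Ranking will wait until the tracing of the thickest vessels has been checked. The model can render one wide vessel as a network, inflating counts up to roughly tenfold despite plausible lengths and overlays. A gel that merely dilates vessels could therefore win.

One rater, following a fixed rule on capillaries, will trace vessels and mark forks before seeing any overlay. Regions will cover the widest vessels and a fine bed for each gel. The rater will then magnify each wide vessel's overlay, expecting one centerline and one marker per fork. False junctions inside the lumen, duplicates, artifacts and misses will be tallied separately.

For both junctions and length, we will calculate automated/manual by gel and plot manual minus automated against their mean. A downward slope will rule out subtracting a constant.

Automated counts will determine the ranking only if false junctions are uncommon and ratios are similar across gels. Otherwise we will trace manually, allowing about twelve minutes per image. The tenfold figure rests on little evidence and will not serve as a divisor.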